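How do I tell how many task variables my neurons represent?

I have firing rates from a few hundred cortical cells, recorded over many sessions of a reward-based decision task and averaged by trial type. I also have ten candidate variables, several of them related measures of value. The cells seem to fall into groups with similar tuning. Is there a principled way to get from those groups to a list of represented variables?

Best answer: Cells encoding the same variable point along the same axis once their responses are centred and scaled to unit length. Scale your candidates likewise, and their dot products equal their correlations. Related value measures thus sit close together, and session differences can smear their clusters into one.

Add each response's negative if either sign is possible, and confirm that nearest-neighbour angles are smaller than in random data. Then label responses twice: by spherical k-means at various cluster counts (U), and by the closest signed variable in each candidate subset (V). Compare labellings using adjusted mutual information, (MI − E[MI]) / (max(H(U), H(V)) − E[MI]), with H for entropy and E[MI] for chance mutual information.

Resist taking the top score's subset as your full list. Merging, plus the penalty on extra variables, could leave you with about half. Evidence for that fraction is thin, so try simulated cells with known tuning and your own variability.

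Get the number from regression instead, accepting variables while each explains at least a further 5% of responses. Then take the best-scoring subset of that size.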